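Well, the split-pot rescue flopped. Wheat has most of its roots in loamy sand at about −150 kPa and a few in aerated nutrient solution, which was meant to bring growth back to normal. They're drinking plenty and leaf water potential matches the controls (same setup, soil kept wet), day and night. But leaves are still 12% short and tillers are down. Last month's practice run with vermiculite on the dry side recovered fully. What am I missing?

Probably soil strength. Even loosely packed loamy sand can harden considerably by −150 kPa while vermiculite stays easy to penetrate. Impeded wheat roots cause shorter leaves and fewer tillers, probably through signalling, even when the shoot has ample water.

Compare penetrometer resistance in both dry media and the wet soil. Even somewhat under 1 MPa can stunt wheat. Thicker roots in the dry soil also suggest impedance. Then test strength alone in sand columns standing in nutrient solution, with the water table 30 cm down. Load a 14 cm surface disc with about 17 kg, using foam dummies for controls. Similar percentage stunting would support impedance.

Check that the vermiculite really reached −150 kPa, using its own retention curve. If it also stunts growth at that potential, suspect a signal from drying itself.

Less likely, the few solution roots aren't supplying enough nitrogen or phosphorus. Test this run's leaves, and refresh the solution more often if either is low.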